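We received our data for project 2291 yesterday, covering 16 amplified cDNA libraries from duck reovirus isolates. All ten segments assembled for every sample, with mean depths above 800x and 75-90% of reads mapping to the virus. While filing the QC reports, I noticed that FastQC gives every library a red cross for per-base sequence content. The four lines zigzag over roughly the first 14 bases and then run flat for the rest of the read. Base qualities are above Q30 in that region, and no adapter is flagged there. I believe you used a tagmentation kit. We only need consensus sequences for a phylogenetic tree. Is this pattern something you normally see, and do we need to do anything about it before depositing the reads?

Yes, this pattern is normal for tagmentation libraries, and you don't need to do anything about it. The transposase prefers certain bases around its insertion site, so reads start at slightly nonrandom positions and the first 10 to 15 bases have an uneven composition. FastQC expects a flat profile throughout and routinely fails these libraries. The bases are correctly called sequence from your samples, so trimming them would only discard good data. With all ten segments assembled at over 800x, your consensus sequences can go into the tree as they are.

For the deposit, I would do the following:

1. Submit the demultiplexed FASTQ files to SRA or ENA without cropping the first bases. A FastQC failure is no obstacle to acceptance.
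2. Describe the libraries as amplified cDNA from viral RNA, and take the exact kit name and instrument from the project paperwork.
3. Submit the consensus sequences to GenBank or ENA, using the same isolate name for all ten segments and linking them to the same BioProject and BioSample as the reads. Label any segment that lacks its extreme ends as partial, or as a complete coding sequence where that applies.

For your QC file, it is enough to write, "The per-base sequence content flag reflects expected transposase insertion bias in the first 14 bases, and no corrective trimming was required."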